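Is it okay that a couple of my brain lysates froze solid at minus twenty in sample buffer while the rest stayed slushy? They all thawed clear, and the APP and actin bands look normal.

Yes, that's fine. Sample buffer containing glycerol is close to its freezing range at minus twenty, so small differences in glycerol or salt concentration, position in the freezer, or simply whether ice happens to nucleate can leave one tube solid and its neighbor slushy. The proteins are already denatured in SDS, and clear samples with normal APP and actin bands give you no reason to remake anything.

Before loading, warm the tubes until any SDS has redissolved, then vortex and spin briefly, since freezing can leave the contents unevenly mixed. If you expect to run them many more times, make small aliquots, and use minus eighty for storage beyond a few months.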